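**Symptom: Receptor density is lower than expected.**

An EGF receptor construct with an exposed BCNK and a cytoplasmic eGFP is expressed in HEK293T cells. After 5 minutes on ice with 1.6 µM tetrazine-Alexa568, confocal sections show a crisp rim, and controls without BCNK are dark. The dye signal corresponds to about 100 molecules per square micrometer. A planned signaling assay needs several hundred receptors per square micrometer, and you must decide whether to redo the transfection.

**Likely cause:** Around four-fifths of the receptors may be unlabeled. Solution rate constants overpredict yield on living cells, where the reaction slows more than tenfold after its first 1-2 minutes. Your expression may already be sufficient.

**Remedy:** Count the eGFP before transfecting again.

1. Incubate free tetrazine dye with a 500-fold excess of BCNK for 30 minutes to relieve quenching.
2. At the imaging settings, run fluorescence correlation spectroscopy on this solution and on eGFP. Brightness B is count rate divided by particle number.
3. Record equatorial sections of 15-40 cells by photon counting, avoiding detector saturation. Mask the membrane identically in both channels.
4. Convert with N = mean counts / (pixel dwell time × B), then divide N(eGFP) by 0.8.
5. Report efficiency as N(dye) / N(eGFP) and density as N(eGFP) / (πw₀z₀), using the lateral and axial focal radii.

**Cautions:** Do not chase saturation. Prolonged or warm incubation adds little, and higher dye concentrations can harm cells for modest gains. Reported yields are inconsistent across laboratories, so confirm this diagnosis from your own ratio.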